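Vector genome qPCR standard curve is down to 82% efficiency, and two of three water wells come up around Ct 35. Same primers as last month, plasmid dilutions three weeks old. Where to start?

Start with fresh plasmid dilutions and fresh water. You probably have two small problems, aging standards and trace plasmid or amplicon contamination.

1. Remake the standards. Dilute DNA sticks to plastic, and proportionally greater losses at the low end steepen the curve. Your 82% is a slope of about -3.85, and you want roughly -3.1 to -3.6. Requantify linearized stock and make tenfold dilutions from 10^7 to 10 copies per reaction in low-bind tubes, using low-EDTA TE with about 10 ng/µL carrier DNA. Freeze single-use aliquots of a concentrated intermediate and dilute on the day.

2. Identify the signal in the blanks. With SYBR, check the existing melt curves. A peak matching the standards means contamination, while a lower-melting one suggests primer dimer. With a probe, assume contamination. Replace the water and working primers, clean with fresh 10% bleach followed by water, and prepare the mix away from plasmid using filter tips. For dimers, try primers at about 200 nM.

3. Suspect the reagents if fresh standards still give low efficiency. Try new master mix and probe, confirm that the cycling program and baseline settings haven't changed, and check the pipette used for dilutions.

One plate should sort most of this out. Run old and new standards in triplicate with fresh reagents, plus six blanks each with old and fresh reagents, loading the standards last and well away from the blanks. If only the new curve recovers, it was storage. If only the old blanks amplify, discard those reagents. If both sets do, move setup to another bench with different pipettes.

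Rerun any samples quantified against the poor curve, and until the blanks are clean, don't trust values within about three cycles of them.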